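Dear colleague,

A microbiologist naturally assumes that more antibiotic in an agar well clears a wider circle of bacteria. Yet a greasy peptide can clear a circle at a low dose and none at a high one. Nobody knows why.

Plant flavonols can likewise halt staphylococci in broth within a narrow window, with growth returning above it, possibly because they clump. In both cases, testing high misses activity.

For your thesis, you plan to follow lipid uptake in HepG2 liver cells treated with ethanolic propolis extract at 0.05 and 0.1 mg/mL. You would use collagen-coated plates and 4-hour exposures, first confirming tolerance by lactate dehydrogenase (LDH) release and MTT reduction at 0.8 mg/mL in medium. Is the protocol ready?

Here too, a hydrophobic material is judged only where it is most concentrated and may be least effective. Your cells replace the bacteria, and leakage replaces inhibition. The microbiologist loses a useful compound, whereas you might approve a harmful dose. So while she pursues any active dose, you must stay beneath the first one.

On intestinal cells, an ethanolic plant extract can seem harmless at precipitating doses yet damage membranes at lower ones, despite healthy early MTT. For propolis on liver cells that is only a suspicion, but settle it first. Measure LDH in twofold steps from about 0.006 to 0.8 mg/mL, with constant ethanol and vehicle and full-lysis controls. Check solubility by cell-free absorbance before and after spinning. Use your working doses only if they, and every dose below, give under 10% release.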